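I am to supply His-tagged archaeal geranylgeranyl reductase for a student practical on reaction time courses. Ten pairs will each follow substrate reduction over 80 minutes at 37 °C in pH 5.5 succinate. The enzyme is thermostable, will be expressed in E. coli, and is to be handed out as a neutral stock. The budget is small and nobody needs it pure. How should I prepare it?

The last step happens out of my sight: I approve the stock in one buffer and someone else moves it into another. Whatever I see beforehand can't tell me how it takes that move. In particular, an extract that has survived heating may still fall out of solution in acid. It might be faintly damaged, or it might aggregate with leftover host protein and nucleic acid. That question remains open.

If I took the cheap route of heating the lysate, I could hand out clear tubes whose enzyme precipitates at time zero. The curves would be too shallow, and the students would blame slow catalysis or their pipetting.

For this reductase, heat enrichment at neutral pH can cost most of the soluble protein at pH 5.5, while affinity-purified enzyme holds up. The support for this is modest, but resin costs less than a wasted class. I'll bind unheated lysate to a little cobalt resin, wash it with neutral buffer and elute at pH 7.4. The handout will say to combine enzyme and succinate only when assembling the reaction. I'll also rehearse one full reaction at 30 µM enzyme, confirm product, and spin it to compare supernatant and pellet on a gel.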